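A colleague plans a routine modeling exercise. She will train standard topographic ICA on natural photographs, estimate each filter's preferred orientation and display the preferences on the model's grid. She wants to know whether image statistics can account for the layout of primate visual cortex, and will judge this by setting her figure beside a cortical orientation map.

Her figure will flatter the model, whose grid domains dissolve in visual space. She should fit a Gabor to every filter and plot each unit at its receptive-field center, colored by orientation, without smoothing. A lack of global retinotopy is the leading explanation for the scrambling, although local scatter and thin sampling might produce it unaided. It isn't established that V1's own domains survive such plotting, so a jumbled picture cannot by itself refute the model. I would approve the plan with that plot required before any claim of resemblance.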